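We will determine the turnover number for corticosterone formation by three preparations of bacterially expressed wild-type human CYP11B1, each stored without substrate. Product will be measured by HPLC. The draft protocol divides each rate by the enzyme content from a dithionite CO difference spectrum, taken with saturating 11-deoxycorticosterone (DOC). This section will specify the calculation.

Turnover calculated as drafted could be inflated. Dithionite reduces DOC-saturated CYP11B1 incompletely, and the assay can understate enzyme content, with residual ferric protein the likely reason. We will instead add 5 mM Cymal-5, dithionite and then CO to substrate-free enzyme, checking absolute spectra for a 448 nm peak without 392 or 420 nm bands. A separate unreduced aliquot with 400 µM DOC will provide a micromolar estimate, A393 / 0.096, at 1 cm. Rates, measured without Cymal-5, will be normalized to that estimate unless the CO sample converts fully and agrees with it.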